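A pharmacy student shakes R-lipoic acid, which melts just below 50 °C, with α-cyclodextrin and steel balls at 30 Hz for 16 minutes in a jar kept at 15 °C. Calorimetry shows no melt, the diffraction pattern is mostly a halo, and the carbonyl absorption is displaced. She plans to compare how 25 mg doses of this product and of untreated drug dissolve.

A fragile, easily melted drug has undergone hard impacts.

1. Why does that matter in a chilled jar?

Collisions still generate local heat and shear, so a sizable share may degrade. The amount must be measured.

2. Don't her results show success?

No. Drug-depleted powder can look identical, and weighing by recipe would disguise loss as incomplete dissolution.

3. What should she do first?

She should assay replicate extracts by HPLC alongside an unmilled control, then weigh 25 mg divided by the intact drug fraction. Confirmed heavy loss favors spray-drying or freeze-drying.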